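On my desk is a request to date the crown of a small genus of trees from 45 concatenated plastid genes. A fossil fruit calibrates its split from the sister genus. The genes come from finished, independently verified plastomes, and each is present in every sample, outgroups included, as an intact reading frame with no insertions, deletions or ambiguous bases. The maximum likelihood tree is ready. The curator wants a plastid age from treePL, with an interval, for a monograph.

With a single calibration outside the crown, I should consider whether processing could be setting the age. That happens when assembly, alignment or filtering treats divergent outgroups or incomplete samples differently from the rest. The crown's depth then changes relative to the calibrated node, and bootstrapping misses the change because all replicates come from one matrix.

These sequences leave no room for that. They are verified and have no indels, so codon-aware and nucleotide alignment would give the same columns. Every sample has all 45 genes, so any completeness threshold would keep the same taxa. I would just be dating copies of one matrix.

I will run the usual analysis. I will cross-validate smoothing, estimate branch lengths for the bootstrap replicates, date them and summarize the crown ages. I will also try the plausible limits of the fossil's age and another clock model, since clean sequences do not settle either choice. The curator will get the estimate and its bootstrap interval, described as a plastid age with those assumptions stated.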